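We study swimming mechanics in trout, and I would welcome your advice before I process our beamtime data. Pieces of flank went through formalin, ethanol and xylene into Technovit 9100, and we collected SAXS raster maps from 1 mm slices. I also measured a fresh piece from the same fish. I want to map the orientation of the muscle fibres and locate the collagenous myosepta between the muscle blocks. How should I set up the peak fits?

Start by dividing your fresh muscle peak positions by 0.7, and look for the embedded peaks there. In this resin the myofilament lattice can survive with spacings about 30% smaller, so windows taken from the fresh piece would miss the (1,0) and (1,1) reflections.

Refine those estimates on summed equatorial sectors, then fit two Gaussians and a background per pixel, leaving room for broadening. Their positions should have a ratio near √3. The projected fibre direction is perpendicular to this scattering.

Next, sum meridional profiles over a myoseptum that you can identify under a microscope. Look for orders at q = 2πn/D, with D around 64–67 nm. They may be entirely gone, however strong the tissue is and even if they survived the solvents. In that case, skip the collagen fit and trace the myosepta on a registered stained section. Missing peaks would not mean missing collagen.

These expectations rest on very little material, all bovine, so let your summed profiles decide what holds for trout. Label any spacings as altered by processing.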